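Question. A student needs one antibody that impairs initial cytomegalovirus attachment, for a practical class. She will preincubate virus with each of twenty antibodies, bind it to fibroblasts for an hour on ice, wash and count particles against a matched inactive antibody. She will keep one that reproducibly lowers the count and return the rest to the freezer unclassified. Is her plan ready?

Model answer. She is measuring an early step, which can misleadingly look normal when a later requirement fails. An inhibitor can leave cold binding intact yet halve retained particles at 37°C, probably by preventing firmer binding. Calling a block post-attachment therefore requires a warm arm and a separate penetration score.

That error needs someone to interpret an unchanged count, and she interprets only reductions. Reduced binding on ice does indicate impaired initial attachment, whatever happens afterwards, so the plan is ready. She should preincubate for two hours at 37°C, run the cold assay as described, and keep the antibody giving the clearest reproducible drop.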